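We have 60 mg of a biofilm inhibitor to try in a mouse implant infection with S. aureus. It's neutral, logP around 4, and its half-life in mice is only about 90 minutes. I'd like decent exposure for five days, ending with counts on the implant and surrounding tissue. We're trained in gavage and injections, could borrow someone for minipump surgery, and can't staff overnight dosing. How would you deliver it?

I'd use subcutaneous osmotic minipumps, provided the compound dissolves well enough. With a 90 minute half-life, twice-daily dosing leaves most of each night uncovered.

An Alzet 2001 holds about 200 µL and delivers 1 µL/h for seven days. At 20 mg/mL, that gives a 25 g mouse about 19 mg/kg/day and takes roughly 4.5 mg per pump with filling losses. Eight treated mice would use 36 mg, and a three-mouse pilot about 14 mg, leaving 10 mg for formulation and assays.

- Try a milligram in 20 to 30% hydroxypropyl-beta-cyclodextrin first, since DMSO and PEG can slow bacterial growth and damp inflammation, masking a drug's benefit. If it falls short, as it may at 20 mg/mL, use 50% DMSO with 50% PEG300 or PEG400, keeping within the pump's 50% DMSO limit. Hold a small sample at 37°C for a week, and check stability and precipitation on dilution into saline.
- Masking may not matter with S. aureus at only 24 µL a day, but check either vehicle in growth and biofilm assays, and pilot it against saline pumps in infected mice, which costs no compound.
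- Estimate the steady-state level as infusion rate divided by clearance, then measure pilot plasma on days one and five and inspect the outlet for deposits. Compare free drug with your active concentration, since protein binding is likely to be high at logP 4.
- Prime the pumps in sterile saline at 37°C. Start at infection to test prevention, or two to three days later for established biofilm.
- Put the pump in a separate pocket far from the implant, include vehicle and saline pump controls, and culture the pumps at the end, because S. aureus can colonise them.

If it won't stay dissolved, give about 20 mg/kg subcutaneously twice daily in 20 to 30% hydroxypropyl-beta-cyclodextrin, accepting the troughs, or as a fine suspension, which may absorb more slowly. That takes 5 mg per mouse before losses. Gavage is worthwhile only if oral bioavailability is good, and medicated chow would waste too much compound.

At harvest, sonicate the rinsed implant and homogenise the tissue separately. An inhibitor may shift bacteria into the tissue without killing them, so you need both counts.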